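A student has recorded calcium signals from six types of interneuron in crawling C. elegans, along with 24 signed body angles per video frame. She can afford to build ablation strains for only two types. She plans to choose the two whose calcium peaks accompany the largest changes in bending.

**1. Ranking by summed absolute angles is customary. What is its flaw?**

That sum blends undulation with turning, and one tends to grow as the other shrinks. A neuron linked to a strong shift between them could rank last. Signed averages and phase tests may also miss it if the change has no consistent side or phase.

**2. What should she rank instead?**

She should run principal component analysis on pooled wild-type postures, including turns. The first two components, or eigenworms, reconstruct the undulation in each angle vector θ as u = (θ·e₁)e₁ + (θ·e₂)e₂. Undulation amplitude is U = Σ|uᵢ|, and turning amplitude is T = Σ|θᵢ − uᵢ|. Using forward movement only, she should average each around calcium peaks, starting with windows of one to two seconds, and rank those changes.

**3. When does a candidate justify a strain?**

Its effect should recur across animals and disappear with time-shifted traces or a calcium-insensitive fluorophore. Opposite changes in U and T count as one finding, which could reflect either motor command or sensory feedback.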